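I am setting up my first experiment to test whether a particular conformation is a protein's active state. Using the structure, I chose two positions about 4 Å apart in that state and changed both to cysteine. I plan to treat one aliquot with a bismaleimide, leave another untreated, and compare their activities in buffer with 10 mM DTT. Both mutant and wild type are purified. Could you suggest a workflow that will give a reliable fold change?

Plan on the untreated aliquot behaving as though you had already locked it. At that spacing, a disulfide can form by itself and may persist in 10 mM DTT, making a large activation look small.

1. Make the permanent reference by reducing the mutant thoroughly, removing the reductant and adding bismaleimide immediately.

2. Most importantly, test reference, untreated mutant and wild type side by side at 0, 10, 25, 50, 100 and 150 mM fresh DTT. If only the untreated mutant slows, you are probably opening a disulfide. If everything slows, suspect general inhibition.

3. Adopt the mildest treatment that brings the untreated-to-reference ratio to a low plateau. An untested starting point is 100 mM DTT at pH 8 for 30–60 minutes at room temperature.

4. Leave that DTT in both samples while measuring, because the bond can return after dilution. If your assay cannot tolerate it, use a single-cysteine variant as the baseline.

5. Verify the redox state by acid-quenching, alkylating in denaturant and running a nonreducing gel with oxidized and reduced standards.

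Unlocking may take upwards of 50 mM, but support for that comes from a single helicase, so let your titration decide.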